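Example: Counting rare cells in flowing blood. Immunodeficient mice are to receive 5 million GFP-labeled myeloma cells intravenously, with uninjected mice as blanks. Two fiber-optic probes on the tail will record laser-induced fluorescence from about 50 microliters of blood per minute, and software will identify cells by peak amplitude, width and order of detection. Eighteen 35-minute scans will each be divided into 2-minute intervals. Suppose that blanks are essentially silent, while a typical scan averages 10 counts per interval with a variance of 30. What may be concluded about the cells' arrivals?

Let's put the benchmark on the board. Independent cells arriving at a steady rate give Poisson counts, so a mean of 10 should bring a variance near 10. We have three times that. With about 17 intervals per scan, the variance-to-mean ratio has a sampling spread of roughly 0.35, so a typical value of 3 across eighteen scans is far beyond chance.

Could the instrument be making the excess? Silent blanks rule out appreciable false counts from background. Missing cells at random won't do it either, because a randomly thinned Poisson stream is still Poisson. Merging close peaks would lower the variance, and at five counts a minute it should be rare. Double counting does raise the ratio, but counting every cell twice only gets us to 2, and matching peaks between probes works against that. That leaves changing sensitivity. Our excess variance is 20, whose square root is about 4.5, so efficiency would have to swing by roughly 45 percent of its mean within a typical scan. That is a lot for probes fixed on a tail, and it is unlikely to be the main explanation unless the traces show obvious movement or baseline shifts.

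We should also ask whether the excess must reflect cell numbers throughout the blood. Tail flow can vary, and scans taken soon after injection could include a clearance trend. Both would be real changes in arrivals, so they affect the explanation while leaving the finding intact. Plotting counts against time and checking transit speeds would help to separate them.

We can conclude that cells pass the probes more unevenly than a constant-rate Poisson process allows, arriving in bursts or at a changing rate. A two-minute sample, about 100 microliters, has a standard deviation near 5.5 cells instead of 3.2. These numbers alone do not identify the cause or establish episodic shedding from tumors.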